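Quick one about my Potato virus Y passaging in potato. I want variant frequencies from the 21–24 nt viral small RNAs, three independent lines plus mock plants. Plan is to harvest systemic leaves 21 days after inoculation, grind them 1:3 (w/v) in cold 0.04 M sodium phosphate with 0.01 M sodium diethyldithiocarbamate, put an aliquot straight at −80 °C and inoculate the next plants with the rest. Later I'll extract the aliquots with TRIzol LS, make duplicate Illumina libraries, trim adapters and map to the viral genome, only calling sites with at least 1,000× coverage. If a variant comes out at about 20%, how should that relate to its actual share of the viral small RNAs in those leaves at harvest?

Consider what a viral small RNA goes through. Until harvest it sits in a leaf cell, often bound to Argonaute or, as a duplex, to viral HC-Pro. Grinding exposes it to vacuolar RNases, which phosphate and diethyldithiocarbamate won't reliably stop. It then spends a few minutes in cold, diluted sap before freezing halts the chemistry. Its next vulnerable moment is thawing, until TRIzol denatures the enzymes.

Could that exposure change the proportions? Some molecules will be lost, but moving 20% to 10% requires the variant to survive less than half as well as its counterpart. They differ by one base and share the same protein protection, so that is unlikely. Fragments of longer viral RNA could enter the size window, but most genomes are encapsidated, and RNase products generally have ends that ligate poorly in standard small RNA libraries.

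The molecule next meets ligases and the aligner, which can favour one allele. Ligation preferences can skew individual reads, and duplicates would share that bias, but a site is usually covered by overlapping reads from both strands, which dilutes it. Allowing mismatches prevents wholesale loss of variant reads.

A variant measured at 20% should therefore represent about 20% of the viral small RNAs covering that site at harvest. Sampling alone gives roughly ±2.5 percentage points at 1,000× (95% interval), with somewhat more uncertainty from library preparation, especially where one read species dominates. Your plan is sound; just add the TRIzol LS while the aliquots are still frozen.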